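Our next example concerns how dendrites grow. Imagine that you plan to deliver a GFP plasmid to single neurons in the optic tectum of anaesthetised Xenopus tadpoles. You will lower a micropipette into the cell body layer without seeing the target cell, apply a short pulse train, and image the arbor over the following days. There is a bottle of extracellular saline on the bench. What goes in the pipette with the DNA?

Most people would reach for that saline, and here they would be right. The filling solution becomes a problem in blind plasmid electroporation of the mouse brain, where saline and ACSF detect neurons but fail to label them, and you use potassium gluconate internal solution instead. But look at our animal. It is a tadpole, and in tadpoles extracellular solutions do give labelled neurons. That holds whatever explains the failure in mice. So dissolve your plasmid in the saline, deliver the usual pulses, and image the dendrites as planned.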